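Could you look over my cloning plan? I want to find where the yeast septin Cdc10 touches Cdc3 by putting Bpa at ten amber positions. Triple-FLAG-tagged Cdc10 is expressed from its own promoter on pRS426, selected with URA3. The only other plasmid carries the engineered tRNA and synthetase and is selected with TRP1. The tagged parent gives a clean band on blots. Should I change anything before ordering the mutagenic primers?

Most people would put the amber codons straight into the existing plasmid, and that is the right choice here. A backbone needs repair when its LEU2 marker fragment brings along a neighboring leucine tRNA gene. In pESC-LEU, that gene starts 463 nucleotides upstream of LEU2 and is reported to suppress Bpa incorporation strongly, so one deletes its HpaI–SfoI segment first. Your markers are URA3 and TRP1, so neither plasmid has that fragment.

Order the primers, make one amber substitution per construct, and keep the parent as a control. Make sure that the tag ends in a non-amber stop codon. Begin with a few positions, including a known contact.

Grow each with and without 0.5 mM Bpa and blot for full-length Cdc10. A strong band without Bpa would indicate background readthrough. Then irradiate cells on ice at 365 nm, delivering about 54 kJ per square meter over 15 minutes. When the known contact gives a shift that needs both Bpa and light, finish the panel. Bpa reaches only about 3 angstroms, so a negative position may still lie near the interface.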